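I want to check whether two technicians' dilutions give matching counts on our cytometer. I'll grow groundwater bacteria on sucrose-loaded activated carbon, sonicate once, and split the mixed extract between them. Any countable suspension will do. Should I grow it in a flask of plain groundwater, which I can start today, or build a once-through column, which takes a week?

Incomplete recovery by sonication is the obvious concern, but you split the sample afterwards, so it affects both people equally.

Your flask does offer fuel with a fixed, meagre stock of everything else, which tends to hold growth down. Sucrose-loaded carbon does poorly that way, probably for lack of nitrogen and phosphorus, whereas flowing water can deliver enough over time for it to surpass LB. This misleads anyone who uses flask yields to choose a column preload.

You, however, are comparing two counts of one suspension. Growth may well be limited, but the true concentration is identical for both technicians whatever the yield. Use the flask. Load 24 mg sucrose per dry gram for 24 hours, rinse, and incubate in groundwater for about a week. Then sonicate, mix, split, and compare their replicate dilutions.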